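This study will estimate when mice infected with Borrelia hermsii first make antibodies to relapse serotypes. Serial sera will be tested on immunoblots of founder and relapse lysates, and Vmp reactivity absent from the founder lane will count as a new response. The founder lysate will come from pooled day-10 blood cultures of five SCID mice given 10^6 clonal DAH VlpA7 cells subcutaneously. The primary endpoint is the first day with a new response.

Verify the serotype composition of every culture before making lysate or scoring any serum. Gene conversion changes the expressed vmp independently of antibody, and most cultures produced on this schedule contain variants together with the founder, which SCID mice cannot clear. When a relapse Vmp is present in the founder lane, antibody against it is scored as founder reactivity, and the endpoint is delayed or missed.

The first step is a pilot in a few mice. We will examine the inoculum, day-3 blood and day-10 blood, each directly and after outgrowth, as variants may originate in the stock, the animal or the medium. Blood cultures will consist of 10 μl in 1 ml of BSK-II with 12% rabbit serum, held at 35°C under 1.5% CO2.

Second, exponential-phase cultures will be diluted 1:5 in PBS for PCR of the expression locus. Intact and HindIII-digested amplicons will be compared with those of the inoculum, and the amplicons sequenced. Additional fragments or overlapping peaks will classify a sample as mixed. A control of known composition will define the detection limit.

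Third, equivocal amplicons will be cloned. With detection probability 1 − (1 − f)^n for variant fraction f and n clones, we will read 60 clones to obtain about 95 percent power at a fraction of 5 percent.

Fourth, the pilot will determine which adjustment we test. Mixture confined to day 10 will prompt a trial harvest near day 3, subject to adequate yield. Mixture in the stock will prompt a trial of recloning, and mixture confined to cultures a trial of shorter outgrowth.

Finally, each production culture, including those for relapse lysates, will be typed separately and accepted only if no second serotype is detected at a sensitivity of 5 percent. If too little material qualifies, we will evaluate recombinant Vmps. Onset dates will be calculated only from blots made with accepted antigen.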